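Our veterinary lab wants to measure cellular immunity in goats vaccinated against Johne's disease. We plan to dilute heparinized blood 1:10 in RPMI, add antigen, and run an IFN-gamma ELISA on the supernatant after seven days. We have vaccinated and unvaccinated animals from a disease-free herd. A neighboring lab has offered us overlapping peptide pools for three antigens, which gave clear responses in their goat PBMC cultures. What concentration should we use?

Change the reagent before optimizing the dose: use recombinant proteins for this culture. Your neighbors washed away the plasma and most granulocytes when they isolated PBMC. Your wells will retain both, and their proteases probably destroy short peptides before a week-long response develops. Well-vaccinated goats could then look unresponsive, and nobody should assume that extra peptide will rescue them.

Start with 5 µg/mL protein. Multiply its endotoxin content in EU/mg by 0.005 to get EU/mL, and try to stay under 0.1. Alongside medium and mitogen, run a protein that vaccinated goats are known to recognize and an irrelevant protein prepared identically. Subtract each goat's medium reading, and use the unvaccinated animals to define positivity.

This advice comes from sparse human data, with conflicting experience between labs, so confirm it in goats. Set up one known antigen as both pool and protein, bleed both groups, and harvest overnight and on day seven. If the pool works only overnight, blame the format provisionally and keep the donated peptides for short assays or PBMC.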